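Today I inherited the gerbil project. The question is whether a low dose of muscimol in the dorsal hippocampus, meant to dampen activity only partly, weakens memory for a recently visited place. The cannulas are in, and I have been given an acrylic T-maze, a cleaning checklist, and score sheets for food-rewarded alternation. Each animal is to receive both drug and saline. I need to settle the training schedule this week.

What could a mildly impaired gerbil still use? It could remember a scratch or a rough joint and avoid that arm. My cleaning won't remove either, so good scores might hide a real loss. I need rotated trials alongside ordinary ones from the beginning, to make everything on the apparatus uninformative.

Swinging this T around would relocate the start, so I'll get a symmetrical cross and hang bold landmarks. I'll allow about twelve standard sessions of eight trials, plus at least four undrugged rotation sessions.

I'll force the sample from south with north closed, lift the animal, and turn the maze 90° or 180°. Angle, direction, and side will be balanced, with at most two alike in a row. Then I'll close the new north arm, release from south, and reward the opposite room location. Both versions get identical handling, roughly 10-second delays, and counterbalanced orders.

I'm borrowing from thin evidence in rats, so saline performance must stay well above 50%. Calling a deficit rotation-specific requires a drug-by-task interaction, and even that could reflect difficulty.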